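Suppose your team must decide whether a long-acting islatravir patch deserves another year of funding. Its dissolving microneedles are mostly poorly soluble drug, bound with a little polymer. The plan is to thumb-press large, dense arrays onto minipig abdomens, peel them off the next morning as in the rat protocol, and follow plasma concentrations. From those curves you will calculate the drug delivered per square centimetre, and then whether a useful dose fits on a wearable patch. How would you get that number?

Your whole calculation rests on when the patches come off. In a living minipig, these tips can need two days or more to dissolve. Peel them off the next morning and most of the drug goes in the bin, with under 1% reaching the blood. You would calculate an absurdly large patch and might cancel the project.

Could you borrow a figure from excised piglet skin? There, about a third of the load is delivered in a day, so you would greatly overestimate one-day delivery in the animal. Rats, in which smaller patches work well, mislead you in the same direction.

So keep the patches on, covered, for 48 hours. Most tips then dissolve, and plasma drug remains detectable for at least five days. Calculate the absorbed fraction by dividing the area under the plasma curve per milligram loaded by the corresponding intravenous value. Subtracting leftover drug from the load gives you only a ceiling.

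Expect anything from about 5% to 60%, depending on the animal. Human skin will need its own wear time, but for this funding decision, use two-day minipig data and carry the whole range into your patch size estimate.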